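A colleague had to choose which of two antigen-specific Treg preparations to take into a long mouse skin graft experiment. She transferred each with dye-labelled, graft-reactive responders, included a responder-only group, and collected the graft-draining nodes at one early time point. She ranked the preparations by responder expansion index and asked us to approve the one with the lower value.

This ranking could discard the better preparation. Antigen-specific Tregs appear to keep divided responders in the node, which can raise its expansion index even while they suppress division. Before choosing, sample all three groups on consecutive days spanning early division and exit. Compare absolute responder numbers and dye profiles in node, spleen and graft together, and favour the preparation that lowers division and numbers across sites without increasing death. Retention is unproven for grafts, so check whether the ranking holds when FTY720 blocks exit in every group.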